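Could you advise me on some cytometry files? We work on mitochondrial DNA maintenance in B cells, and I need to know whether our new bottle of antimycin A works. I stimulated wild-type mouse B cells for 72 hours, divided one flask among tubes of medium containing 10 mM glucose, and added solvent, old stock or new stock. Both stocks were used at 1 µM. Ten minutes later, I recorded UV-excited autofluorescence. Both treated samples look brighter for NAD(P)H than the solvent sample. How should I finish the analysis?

The first thing I look for is how long the cells have lived with their respiratory problem. If B cells cannot copy their mitochondrial DNA throughout activation, they may never gain the usual NAD(P)H, and FAD/(NAD(P)H+FAD) ends up high despite poor respiration. Not every lab sees this, so check it if you move to mutants, using unstimulated cells, controlled glucose and the NAD(P)H response to oligomycin.

Your cells activated normally in a single flask and met the drug for ten minutes. You can therefore take the brightening at face value: blocking the chain has left NADH unoxidized.

1. Apply the same live, single-cell gate to every file.
2. Export the median NAD(P)H and FAD intensities, and compute the fraction above.
3. Subtract the solvent value from each treated value. An active stock should give a negative difference.
4. Repeat with independent cultures to see whether the stocks differ by more than ordinary scatter.

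If both lower the fraction by a similar amount, go ahead and use the new bottle at 1 µM.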